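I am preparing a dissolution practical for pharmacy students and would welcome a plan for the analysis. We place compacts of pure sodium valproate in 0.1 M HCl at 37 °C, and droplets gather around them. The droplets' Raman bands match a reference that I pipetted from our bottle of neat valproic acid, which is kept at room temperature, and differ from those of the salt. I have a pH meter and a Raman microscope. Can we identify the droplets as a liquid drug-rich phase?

Yes, the ordinary reference comparison is enough. Matching a liquid's spectrum becomes unreliable when a drug separates far below its melting point. Such supercooled droplets can crystallize into an unfamiliar polymorph while keeping their shape and a liquid-like marker band, so they need a separate test of order. Your reference, though, was pipetted neat at room temperature. Valproic acid is a stable liquid there and at 37 °C, so its droplets have no driving force to crystallize.

You can run the practical as follows.

1. Record references for the neat acid, the sodium salt and the blank medium with the same instrument settings. Keep the salt covered until use, because it takes up moisture readily.

2. Add a compact to the warm medium and note when and where droplets appear. Use the same compact mass and acid volume for every group, so that their observations are comparable.

3. Focus inside a large droplet, away from the compact, and collect a spectrum while it is still immersed. Repeat on several droplets. This limits contributions from undissolved salt and the surrounding solution.

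4. Subtract the medium's background and compare the spectra with both references. Agreement with the neat acid identifies the separated material. If salt bands appear, refocus farther from the solid.

5. Measure pH at the beginning and as the compact dissolves. Valproate consumes acid, and enough of it will raise the pH and allow droplets to redissolve. Keep HCl in excess if you want them to last through the session.

6. Repeat with a fresh compact to check that the observation is reproducible.

The students can then report that protonation produced more valproic acid than the medium could dissolve locally, and that the excess separated as liquid droplets. You do not need to book diffraction or additional imaging to support that conclusion.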